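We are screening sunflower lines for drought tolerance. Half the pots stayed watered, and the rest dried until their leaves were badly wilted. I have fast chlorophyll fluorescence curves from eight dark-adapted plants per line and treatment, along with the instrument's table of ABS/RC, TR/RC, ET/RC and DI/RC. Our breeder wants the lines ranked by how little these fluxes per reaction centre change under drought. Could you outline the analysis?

A ranking taken straight from that table could penalise a line for an increase in absorption per centre that never happened. The standard equations treat photosystem II units as isolated. When units share excitation, fluorescence starts rising more slowly and the fluxes come out too low. Severe wilting can weaken this sharing, so your watered controls may be underestimated most, by enough to change the sign of the drought response.

Work through each raw curve as follows.

1. Extract F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and the peak Fm. The earliest readings must be reliable. Keep F50 as the origin, since the constants depend on it.

2. Compute φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50).

3. Obtain the ordinary fluxes as TR/RC = M0/VJ, ABS/RC = (TR/RC)/φ, ET/RC = (TR/RC)(1 − VJ) and DI/RC = ABS/RC − TR/RC.

4. Find the observed early rise, W = (F100 − F50)/(FJ − F50), and the rise expected of isolated units, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

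5. Calculate curvature, C = (WE − W)/[VJ × W × (1 − WE)], and connectivity, p = C/(C + VJ). A sigmoidal curve has W below WE and p between zero and one. Look again at negative or extreme values, because C rests on a small difference.

6. Multiply the four fluxes by that curve's 1 + C. A single factor averaged over the screen would leave the bias between treatments in place.

7. Compare p between treatments, and rank the lines with and without correction.

If C is similar throughout, little will change. Otherwise, give the breeder both rankings and mark responses that disappear or flip as model-dependent. The correction has been examined in few species, and the cause of the curvature is disputed, so see which version better fits chlorophyll content and CO₂ uptake per absorbed photon before discarding a line.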